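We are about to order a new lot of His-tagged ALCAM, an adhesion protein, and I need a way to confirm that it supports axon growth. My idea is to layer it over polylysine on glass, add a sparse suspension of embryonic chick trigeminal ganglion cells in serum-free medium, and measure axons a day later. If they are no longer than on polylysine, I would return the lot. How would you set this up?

That rule could send back good protein. Sparse chick sensory neurons, grown for a day without serum, extend axons as far on bare glass as on an ALCAM coating. The same protein supports their growth when anchored on a surface that otherwise holds no cells.

Experience differs between labs, so find out how your surfaces behave. Prepare two blanks, naked glass and polylysine alone, alongside laminin as a positive control and ALCAM at 0.03, 0.3, 3 and 30 µg/mL.

Accept the lot if it gives a clear, dose-dependent gain over polylysine. Question its binding and activity if the blanks stay empty while only laminin works.

Should the blanks keep up with ALCAM at every dose, establish that the protein bound, then change surfaces. Use 5 nm gold dots spaced 54 nm apart, surrounded by polyethylene glycol (PEG) and fitted with a nickel-loaded thiol-nitrilotriacetic acid linker. Add ALCAM at 1 µg/mL in phosphate-buffered saline overnight at 4°C, and give five 15-minute washes before plating. Keep the lot if axons grow there, linker-only dots support none, and PEG alone stays bare.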